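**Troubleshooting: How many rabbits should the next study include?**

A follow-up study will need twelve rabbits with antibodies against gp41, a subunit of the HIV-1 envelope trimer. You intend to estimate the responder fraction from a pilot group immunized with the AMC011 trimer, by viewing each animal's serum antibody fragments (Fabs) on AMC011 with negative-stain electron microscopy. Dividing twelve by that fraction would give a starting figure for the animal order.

Correct the responder count first. In rabbits given AMC011, that trimer alone misses gp41 responses that the related AMC009 shows in some animals, so you risk ordering too many.

Image every pilot rabbit on each trimer separately, incubating 1 mg Fab with 15 µg trimer overnight before size-exclusion chromatography. Both are needed, since AMC009 also misses some gp41 responses. Count a rabbit as positive if either map shows gp41 binding, and mark the others "not detected." Treat the resulting fraction as the pilot's minimum, divide twelve by it, and add your usual allowance for sampling error.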